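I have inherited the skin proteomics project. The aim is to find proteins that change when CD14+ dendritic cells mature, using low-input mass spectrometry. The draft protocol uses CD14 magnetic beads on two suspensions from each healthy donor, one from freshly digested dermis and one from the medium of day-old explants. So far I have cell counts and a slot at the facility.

Would those beads catch the same cells twice? They would not, because the digest includes CD1c− macrophages that stay put in explants, while CD14+ emigrants are essentially CD1c+ dendritic cells. I would mistake missing macrophage proteins for a maturation response. I need to replace the beads with flow sorting, reject autofluorescent cells, and take CD14+CD1c+ cells from each suspension. Since reports from other groups vary, I will first digest a spent explant and see whether the CD1c− subset really remains there while being scarce in the medium.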